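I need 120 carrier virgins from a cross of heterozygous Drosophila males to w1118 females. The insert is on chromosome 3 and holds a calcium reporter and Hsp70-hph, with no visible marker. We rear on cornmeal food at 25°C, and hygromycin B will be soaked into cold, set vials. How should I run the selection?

The usual fear is cooking the antibiotic, but ours never meets hot food.

What gives me pause is that survival hangs on an inducible promoter, and nothing in our rearing induces it. An idle promoter supplies only a trickle of product, which may fall short of what a job demands. That is probably why some resistance genes fail without induction.

Here the trickle comes from Hsp70 at 25°C. It can be enough for G418, puromycin or blasticidin, yet fail for hph. I could kill my carriers along with their siblings, and easing the dose would invite escapers.

So I'll plan on heat shocks. With three pairs per vial, I'll wait 24 hours, then stand the vials three-quarters deep in a 37°C bath for 30 minutes. I'll repeat on days 3, 5 and 7, returning them to 25°C each time, and then remove the parents.

Because insertion site also affects the need for heat, I'll first run the cross and plain w1118 through a dose series, including vehicle, with and without shocks, at four vials per condition. I want the lowest dose that kills all w1118 while the cross yields about half as many adults as equally heated vehicle vials, all carriers by PCR.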